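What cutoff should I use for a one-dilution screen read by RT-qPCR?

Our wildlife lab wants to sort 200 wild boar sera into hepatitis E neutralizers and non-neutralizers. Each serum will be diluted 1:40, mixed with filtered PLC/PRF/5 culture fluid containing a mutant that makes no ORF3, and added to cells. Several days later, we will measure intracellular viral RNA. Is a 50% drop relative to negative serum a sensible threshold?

No threshold will work until the capsid is accessible. Your producer line exports plenty of quasi-enveloped virus even when ORF3 is missing. Those particles escape anti-capsid antibodies before PCR ever enters the picture, so antibody-positive boar would be scored as negative.

Mix nine parts clarified fluid with one part 10% (w/v) sodium deoxycholate and leave it for 2 hours at 37°C. Follow with a 10-minute spin at about 3,300 × g in a 50 kDa polyethersulfone ultrafiltration device, and use what stays above the filter. Detergent toxicity can lower viral RNA and mimic neutralization, so exchange the buffer until similarly handled plain medium leaves cells healthy. Standardize the inoculum by its focus-forming titer after treatment.

The supporting evidence is narrow and comes from focus assays, so validate your format with dilution series of known positive and negative sera, using both stripped and mock-treated virus. Look for a graded response to positive serum that emerges after stripping. Then choose a cutoff beyond the variation among negatives, remembering that 50% is only about one PCR cycle.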